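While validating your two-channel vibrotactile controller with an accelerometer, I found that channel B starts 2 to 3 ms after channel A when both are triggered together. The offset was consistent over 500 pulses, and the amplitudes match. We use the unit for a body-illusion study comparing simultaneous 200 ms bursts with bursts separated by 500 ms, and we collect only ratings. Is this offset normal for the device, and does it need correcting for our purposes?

No correction is needed for your study. An offset of 2 to 3 ms is well below the tens of milliseconds people typically need to judge which of two separate sites was touched first, and body illusions generally tolerate delays of 100 ms or more. Your simultaneous bursts still overlap for over 98% of their duration, and the 500 ms separation changes by only about half a percent.

I can't confirm the specification for your unit, but a small, fixed lag is unsurprising when channels are commanded one after the other or two actuators start up slightly differently. The consistency over 500 pulses and the matched amplitudes are what you want to see.

For your methods, you could write, "Accelerometer measurements over 500 pulses showed matched amplitudes, with channel B lagging channel A by 2 to 3 ms." Also state whether the 500 ms runs from onset to onset, since that leaves a 300 ms gap between bursts. You can go ahead and collect data with the unit as it is.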